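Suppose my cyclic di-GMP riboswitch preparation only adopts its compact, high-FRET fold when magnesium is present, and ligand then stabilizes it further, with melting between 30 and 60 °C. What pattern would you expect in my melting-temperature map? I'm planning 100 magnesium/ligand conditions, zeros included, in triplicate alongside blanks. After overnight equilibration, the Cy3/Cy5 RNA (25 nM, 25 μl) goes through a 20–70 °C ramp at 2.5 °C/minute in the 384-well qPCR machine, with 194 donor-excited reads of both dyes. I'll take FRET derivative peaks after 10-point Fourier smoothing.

My first expectation is a map that climbs from around 30 °C at the lowest magnesium that supports folding towards 60 °C where magnesium and ligand are both high. Magnesium alone should give a transition, and ligand should push it upwards. Without magnesium there is no compact fold to melt, so those wells should have no melting temperature at any ligand concentration.

Could the measurement blur that? Your 194 reads over 50 °C are about 0.26 °C apart, so ten points span roughly 2.6 °C, narrow beside a typical RNA transition. The ramp might leave unfolding lagging and raise the apparent values, but probably most in the stablest complexes, which preserves the order. The dyes also dim on heating, though that gives a gradual drift in the ratio, unlike a melting peak. Just leave wells without a real peak unassigned.

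So the expected pattern holds: an empty zero-magnesium edge, possibly extending into the lowest magnesium concentrations, then melting temperatures rising along both axes to the high-magnesium, high-ligand corner.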